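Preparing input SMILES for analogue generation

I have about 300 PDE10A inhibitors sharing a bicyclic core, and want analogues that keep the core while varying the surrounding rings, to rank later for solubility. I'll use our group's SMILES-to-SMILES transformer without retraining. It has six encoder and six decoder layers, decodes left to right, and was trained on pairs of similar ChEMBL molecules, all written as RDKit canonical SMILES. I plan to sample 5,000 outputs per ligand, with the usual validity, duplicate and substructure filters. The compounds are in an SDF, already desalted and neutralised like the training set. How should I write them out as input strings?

The main question is whether keeping the core calls for a special atom order. With a left-to-right decoder, it is tempting to root every string at the bicycle so that the core gets written first. But your input goes into the encoder, which sees the whole string at once. It isn't a prefix that the decoder continues. The decoder has learned to produce canonical strings, in which the core may appear anywhere, so rooting would give you unfamiliar inputs without locking anything in place.

Randomised SMILES have a similar drawback. They can broaden sampling in a model trained on them, but yours has only seen one spelling per molecule. Extra variety could simply reflect misreading of the parent. Training on similar pairs already favours keeping much of the structure, and your substructure filter matches molecular graphs, so it will recognise the core however it is written. Some outputs will lose the core and many will be duplicates, but even if only 2% survived, you would have 100 analogues per ligand.

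Then there is what comes across from the SDF. Coordinates disappear, which costs this model nothing, and RDKit's default reader removes ordinary explicit hydrogens and perceives aromaticity, so Kekulé drawings won't give you odd strings. Defined stereochemistry is retained by default. Counterions and charge states would be the likeliest mismatch, but you have already treated those like the training set.

Could the input format bias the later solubility ranking? The model will lean towards familiar ChEMBL substitutions, but that preference comes from its training pairs. Reordering atoms offers no controlled way to steer it towards more soluble rings, and the ranking will be done on the resulting structures anyway.

So read the file with Chem.SDMolSupplier, write each compound once with Chem.MolToSmiles(mol) at its canonical defaults, and sample as planned. I'm very confident that ordinary RDKit canonical SMILES are the right input here, and I wouldn't add any further preparation.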